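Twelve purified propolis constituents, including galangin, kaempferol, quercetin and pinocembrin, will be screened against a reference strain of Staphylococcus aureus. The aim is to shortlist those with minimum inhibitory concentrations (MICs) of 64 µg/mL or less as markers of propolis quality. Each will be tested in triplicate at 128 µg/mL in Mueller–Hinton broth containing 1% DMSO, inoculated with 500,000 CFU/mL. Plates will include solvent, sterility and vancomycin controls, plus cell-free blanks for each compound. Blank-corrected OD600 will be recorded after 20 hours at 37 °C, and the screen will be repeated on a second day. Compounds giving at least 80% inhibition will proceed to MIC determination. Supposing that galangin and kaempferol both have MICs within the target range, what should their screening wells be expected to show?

At 128 µg/mL, each well nominally holds at least twice the MIC, which should stop growth provided the compound stays available to the bacteria. The inoculum and incubation are standard, 1% DMSO is well tolerated, and the controls would expose contamination or a failed culture. These flavonols are yellow, but they absorb little at 600 nm, and the blanks should cover any browning.

I am less comfortable about how much stays dissolved. Galangin and kaempferol are flat molecules that pack into stable crystals and dissolve poorly in water. The screening dose is roughly 450 to 470 µM, and so little DMSO will not help much. Diluting the stocks into broth probably produces a supersaturated solution, which then has 20 hours to crystallise.

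Would precipitation matter if enough remained in solution? If the solubility in broth exceeds the MIC, it would not, and growth would still be blocked. But an MIC of 32 or 64 µg/mL may itself depend on mild supersaturation lasting overnight. Nucleation speeds up steeply with concentration, and once crystals form, they draw the dissolved compound down towards its equilibrium solubility. A well given 128 µg/mL can therefore end up with less in solution than one given 32, allowing surviving bacteria to grow, although labs' results differ on whether growth returns at higher doses of these flavonols.

The cell-free blank would subtract the crystals' turbidity approximately, but that growth would be real and would remain in the reading. Triplicates and a second day could reproduce it faithfully, while vancomycin behaved perfectly. I would then discard two qualifying compounds without ever testing the concentrations at which they work.

So I expect precipitate in these wells, quite possibly with enough growth to miss the 80% cutoff despite the qualifying MICs. I am fairly confident about the precipitate and much less sure about the growth, since crystallisation rates in broth are hard to predict. That is still too much risk for a single-dose screen. I would add wells at 16, 32 and 64 µg/mL, with matching blanks, and advance any compound that passes at any concentration.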